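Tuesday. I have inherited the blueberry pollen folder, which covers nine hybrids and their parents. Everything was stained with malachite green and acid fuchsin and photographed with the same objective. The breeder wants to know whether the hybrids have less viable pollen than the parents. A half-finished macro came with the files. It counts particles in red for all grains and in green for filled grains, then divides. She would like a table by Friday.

What could get into the numerator without entering the denominator? In some grapevines, viable grains carry little fuchsin-positive balloons, probably leaked cytoplasm, that show only in green. I don't know whether blueberry does this. If a parent had one counted balloon per four viable grains, its 60% would read 75%, and an equally good hybrid would look impaired. Extra photographs would just repeat the error.

So I need to see whether the macro uses one minimum area for both channels. A value small enough for aborted pollen could let balloons through.

First I'll browse the raw images of each genotype. Blueberry sheds pollen in tetrads, so I must also confirm that individual grains can be resolved. I'll split the channels, threshold each separately, then dilate, fill holes, erode, and watershed. If that doesn't separate the grains reliably, this becomes a manual job.

Then I'll label aborted grains, viable grains, and any balloons by hand across the genotypes and measure them. Red gets a minimum under the tiniest aborted grain. Green gets a higher one, just under the viable grains of whichever genotype has the smallest pollen. Does that throw away aborted grains? No, red still has them. Maximum area and circularity can stay loose, and I won't borrow pixel values from another species.

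I want about 1,000 grains per sample, from fields holding roughly 30–280. Viability will be 100 × summed green / summed red.

Before sending anything, I'll draw the detections over the photographs and make sure each green one is a complete grain also found in red. I'll compare runs with the low and high green minimum and look at whatever vanishes, particularly if one genotype falls further. I'll also hand-score fields from each genotype, since pooling could bury a single bad case. If balloons and viable grains share a size range, I'll count by eye or test a red-match requirement.

The table will say that germination was not tested.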